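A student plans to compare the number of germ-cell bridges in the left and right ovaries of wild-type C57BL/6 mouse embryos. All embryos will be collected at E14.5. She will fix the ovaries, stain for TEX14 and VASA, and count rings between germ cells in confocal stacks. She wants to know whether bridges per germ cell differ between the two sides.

**1. When does counting with TEX14 distort a comparison?**

It does so when E12.5 ovaries are compared with E14.5 ovaries. TEX14 labels about half of RacGAP rings at the earlier age, creating a rise that RacGAP counts do not show.

**2. Does that apply to her samples?**

No. All are wild-type E14.5, when TEX14 labels about 90% of those rings, so the remainder barely affects her count.

**3. How should she proceed?**

She should keep her stain, divide TEX14 rings by germ cells in each ovary, and compare left with right within embryos.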